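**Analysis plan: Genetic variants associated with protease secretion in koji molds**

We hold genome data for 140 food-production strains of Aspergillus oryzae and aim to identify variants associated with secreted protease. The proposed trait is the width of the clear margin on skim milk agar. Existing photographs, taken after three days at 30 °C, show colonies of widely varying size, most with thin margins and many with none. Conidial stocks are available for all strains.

**Trait definition.** We will remeasure the trait before testing associations. Expanding mycelium can conceal its own clearing, so the existing margins could lead us to growth genes. Younger plates may hold too little enzyme to score.

**Measurement.** Replicate plates of uniform depth and composition, without nitrate, will each receive about 1,000 conidia. After three days at 30 °C, colonies will be traced and photographed. Plates will then spend seven days at 4 °C, protected from drying, which arrests expansion while proteolysis continues. On day 10 we will record colony diameter C, clearing diameter H and the response, (H − C)/2.

**Validation.** The schedule's ability to resolve small differences is untested. A pilot will assess repeatability and verify that edges stay fixed, a known producer forms a halo, and blank agar remains opaque. Any shortening of growth will apply throughout. Strains that spread in the cold will require another assay.

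**Inference.** Models will account for relatedness and plate batch. Zero widths will not be interpreted as absent protease. Leading associations will require confirmation in supernatants under process conditions.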